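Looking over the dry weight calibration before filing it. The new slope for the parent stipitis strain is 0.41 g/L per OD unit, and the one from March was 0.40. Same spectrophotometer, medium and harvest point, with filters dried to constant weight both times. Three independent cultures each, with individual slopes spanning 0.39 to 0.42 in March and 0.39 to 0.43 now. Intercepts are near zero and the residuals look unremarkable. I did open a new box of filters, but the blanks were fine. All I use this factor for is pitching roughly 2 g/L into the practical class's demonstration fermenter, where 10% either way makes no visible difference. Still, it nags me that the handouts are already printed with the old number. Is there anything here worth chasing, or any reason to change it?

There's nothing to chase, and the handouts can stay as printed. The slopes differ by only 2.5%, well within the spread between your cultures. Using 0.40 when the true value is 0.41 would pitch 2.05 g/L instead of 2.00, comfortably inside your 10% tolerance.

File the new calibration with a note that it agrees with March and that 0.40 remains the working factor.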